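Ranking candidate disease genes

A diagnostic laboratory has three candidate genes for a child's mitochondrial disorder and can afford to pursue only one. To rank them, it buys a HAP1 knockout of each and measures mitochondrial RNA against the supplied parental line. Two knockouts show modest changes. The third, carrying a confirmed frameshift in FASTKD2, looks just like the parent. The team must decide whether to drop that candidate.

The frameshift is confirmed, but nobody has shown that the parent makes FASTKD2. Some HAP1 stocks lack it, though findings vary between laboratories, and disrupting a silent gene should change nothing. Before ranking, test the supplied parent for FASTKD2 and its five relatives by RT-PCR and immunoblot, with 143B as the FASTKD2-positive control. If it is absent, keep the candidate and repeat the knockout in expressing cells. If it is present, blot the family in the knockout too, since relatives can fall or rise, and a rise could mask a defect.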